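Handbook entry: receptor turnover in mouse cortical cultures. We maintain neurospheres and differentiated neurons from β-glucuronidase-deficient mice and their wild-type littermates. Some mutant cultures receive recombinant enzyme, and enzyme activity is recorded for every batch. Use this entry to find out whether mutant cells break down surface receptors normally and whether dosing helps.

Most people start with an EGF receptor (EGFR) chase in neurospheres. That can miss both a defect and its rescue, because storage neurons may clear EGFR while retaining other cargo.

1. Use wild-type, mutant and treated mutant neurons, since progenitors can appear healthy.
2. Measure both EGFR and the coxsackievirus and adenovirus receptor (CAR), whose raft-dependent uptake samples another route.
3. Bind EGF or CAR's ligand, recombinant canine adenovirus type 2 fiber knob, in separate wells at 200 ng/mL for 15 minutes at 4°C. Switch to ligand-free medium at 37°C to synchronize entry.
4. Harvest EGFR at 0, 0.5, 4 and 24 hours and CAR at 0, 0.5 and 2 hours. Adjust until wild-type neurons show clear loss, because these settings come from human progenitors.
5. Immunoblot and express receptor/actin as a percentage of baseline. Compare groups for each receptor separately, since pooling hides selectivity.

If only one persists, record a cargo-selective endolysosomal defect and whether enzyme corrects it. Evidence is limited even in human cells, so let your littermate comparison decide for mice.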